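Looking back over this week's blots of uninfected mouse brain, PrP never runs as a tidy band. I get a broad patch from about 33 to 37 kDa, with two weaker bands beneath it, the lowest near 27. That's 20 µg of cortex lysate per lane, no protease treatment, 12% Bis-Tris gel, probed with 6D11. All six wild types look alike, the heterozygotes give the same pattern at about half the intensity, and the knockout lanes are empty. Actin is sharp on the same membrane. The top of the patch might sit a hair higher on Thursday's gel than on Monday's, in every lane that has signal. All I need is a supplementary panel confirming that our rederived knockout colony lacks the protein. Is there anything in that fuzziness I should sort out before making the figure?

No, that is what normal PrP looks like, and you can make the figure. The broad patch at 33 to 37 kDa is the diglycosylated protein, with the monoglycosylated and unglycosylated forms beneath it. The glycans vary in size and charge, so the signal spreads even on a gel that resolves actin sharply. Empty knockout lanes and half-strength heterozygotes are good evidence that the whole pattern is specific. A slight shift shared by every lane on Thursday is ordinary variation between gels.

Use one membrane with all three genotypes side by side, and crop generously, say 20 to 45 kDa, with the markers indicated and the matching actin underneath. Bracket the three forms as PrP, and give the antibody, loading and number of animals in the legend. Since your claim is absence, include a longer exposure if you have one, showing that the knockout lanes stay empty when the wild types are saturated. Keep the uncropped scans handy, as many journals ask for them.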